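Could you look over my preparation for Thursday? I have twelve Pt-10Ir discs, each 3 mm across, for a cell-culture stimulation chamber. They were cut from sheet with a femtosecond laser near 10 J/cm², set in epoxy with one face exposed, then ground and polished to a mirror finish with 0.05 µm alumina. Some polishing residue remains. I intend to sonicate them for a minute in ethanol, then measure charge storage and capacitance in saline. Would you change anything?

Go ahead and sonicate them. That treatment causes trouble when the working face carries fragile laser-made texture. On Pt-10Ir textured near 10 J/cm², a minute can snap off 5–10 µm pieces and reduce charge storage while the surface still looks intact, which makes a CO₂-snow jet preferable. Your laser only cut the outlines, and the exposed faces were then polished smooth. They have no such structures to lose.

1. Rinse off the slurry, sonicate for one minute in ethanol, and rinse with deionized water.
2. Check under a microscope that the residue is gone and the epoxy still seals each rim.
3. Cycle in phosphate-buffered saline at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl until successive traces overlap.
4. Integrate the absolute current over the time of one cycle and divide by the geometric area, about 0.071 cm².
5. Fit an impedance spectrum to a Randles circuit and divide the capacitance by that same area.

Report the mean and spread across your twelve discs as usual.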